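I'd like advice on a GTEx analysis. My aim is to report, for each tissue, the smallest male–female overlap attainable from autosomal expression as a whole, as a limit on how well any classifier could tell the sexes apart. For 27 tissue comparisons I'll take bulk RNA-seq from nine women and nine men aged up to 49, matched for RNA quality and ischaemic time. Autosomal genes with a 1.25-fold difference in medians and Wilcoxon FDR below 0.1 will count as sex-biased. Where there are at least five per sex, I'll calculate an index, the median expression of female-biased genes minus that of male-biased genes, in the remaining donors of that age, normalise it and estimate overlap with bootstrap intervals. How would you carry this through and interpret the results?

The detail that matters is selecting genes from nine donors per sex while claiming a limit for any classifier. At that sample size, an FDR threshold across thousands of genes admits only those that separate the sexes almost perfectly. Weak effects are discarded, yet they can add up. As a rough illustration, 100 independent genes each shifted by 0.3 standard deviations overlap by 88% individually, but only about 13% when combined. Correlation reduces that gain, but your median index also ignores useful weighting and covariance.

The index therefore cannot give the limit you want. Its held-out overlap describes one particular score, and the smallest attainable overlap could be far lower. Bootstrapping won't capture that gap, and tissues with too few selected genes may still be classifiable.

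I would use all eligible donors to fit ridge or elastic-net logistic regression on all expressed autosomal genes, excluding those prone to cross-mapping from X or Y. Keep scaling, tuning and adjustment for age, RNA quality and ischaemic time inside nested cross-validation. Report held-out overlap, AUC and balanced accuracy with intervals, alongside permuted-label results and learning curves.

You can keep your index as a readable summary of strongly biased genes. Describe even the best model's result as the separation achieved with these data. Low overlap demonstrates that the sexes can be distinguished, while high overlap leaves open that more donors or a better model would do so.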